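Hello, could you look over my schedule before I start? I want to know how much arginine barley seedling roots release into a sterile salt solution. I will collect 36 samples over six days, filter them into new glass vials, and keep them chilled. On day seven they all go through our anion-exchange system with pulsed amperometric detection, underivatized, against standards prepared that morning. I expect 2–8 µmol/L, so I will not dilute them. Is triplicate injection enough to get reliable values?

Triplicates will miss your largest likely error. Unwashed glass contributes a peak that overlaps early-eluting arginine and increases with standing. After a chilled week it can mimic 2–3 µmol/L, as much as your weakest samples contain, whereas that morning's standards will gain only about half a micromole per liter. This is not well characterized, so begin with a check.

1. A week ahead, store pure water in glass and in polypropylene vials. Inject these along with newly filled ones.
2. Read the signal at arginine's position as a concentration, b. Percent bias is roughly 100 × b/C for true concentration C. At 2 µmol/L, a 5% limit means b must stay under 0.1 µmol/L.
3. Plan on polypropylene for everything, including standards. It may give a slight, stable negative signal.
4. Verify your calibration range, and repeat standards as the electrode ages.
5. Run plant-free solution alone and spiked at three levels, aiming for 90–110% recovery. Confirm any unexpected peak with a second separation, concentrating the sample if necessary.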